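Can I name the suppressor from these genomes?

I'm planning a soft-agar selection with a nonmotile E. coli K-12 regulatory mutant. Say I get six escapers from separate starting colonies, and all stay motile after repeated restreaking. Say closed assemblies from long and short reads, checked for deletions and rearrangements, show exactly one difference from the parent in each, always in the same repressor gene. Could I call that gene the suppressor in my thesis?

Yes. What decides it is that each stable, independent escaper would have no other change.

Recurrence becomes misleading when isolates carry several mutations and the assay also selects on normal cells. Listeria monocytogenes EGD-e is an example: escapers of an rsbX deletion share fliM mutations, but wild-type colony edges acquire those too, and the probable suppressors are additional lesions scattered through the SigB pathway. With genomes like those, you would sequence wild type from the same selection and look for convergence by pathway.

Your genomes would leave no second lesion to take the credit. The assemblies cover structural changes that a simple variant list could miss, restreaking shows that the phenotype is stable, and separate founders rule out six copies of one event. Even if mutations in this repressor also help wild type spread, they would still be what restores motility in your mutant.

The ordinary comparison with the parent is enough. Tabulate the six alleles, describe the stability and genome checks, and name the repressor gene as the suppressor locus.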